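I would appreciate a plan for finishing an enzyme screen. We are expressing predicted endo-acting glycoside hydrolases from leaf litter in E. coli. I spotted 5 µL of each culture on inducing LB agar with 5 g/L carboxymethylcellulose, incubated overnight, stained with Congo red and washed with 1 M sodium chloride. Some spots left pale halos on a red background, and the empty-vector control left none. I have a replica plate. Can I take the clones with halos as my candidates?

Yes, the pale halos are the right thing to score.

Scoring only clear zones becomes a problem when endo-levanases are screened on unstained agar containing high-molecular-weight levan. Those plates are read by light scattering, and partial digestion can increase it. In that setting, cloudy zones also count as candidates and are checked by chromatography of agar plugs.

You have carboxymethylcellulose stained with Congo red. The dye binds long glucan chains and washes out where they have been cut short, so your signal is loss of dye binding. The behaviour of levan gives no reason to add a turbid category here. Proceed in the standard way.

1. Photograph the plates under even lighting with a ruler in view. Check that the background is uniformly red.
2. Mark each clone whose pale zone extends beyond the footprint of its growth. Compare it with the empty-vector spot, since agar directly beneath cells can stain unevenly.
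3. Recover those clones from the replica and streak them to single colonies on selective medium.
4. Spot 5 µL of fresh overnight cultures well apart on the same screening agar. Include the empty vector and, if you have one, a known endoglucanase producer. Incubate as before.
5. Flood with 0.1% Congo red for about 15 minutes, pour it into the dye waste, and wash with 1 M sodium chloride for about 15 minutes. Keep the clones whose halos return.
6. Sequence their inserts to verify their identities.
7. If you need a ranking, incubate lysates with carboxymethylcellulose in buffer and measure initial reducing-sugar release against glucose standards. Subtract the empty-vector rate and divide by the amount of protein. Halo width also depends on growth, enzyme release and diffusion, so it is only a rough guide.

Report the reproducible halo formers as candidate endoglucanases, and the remainder as showing no detectable activity under these plate conditions.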